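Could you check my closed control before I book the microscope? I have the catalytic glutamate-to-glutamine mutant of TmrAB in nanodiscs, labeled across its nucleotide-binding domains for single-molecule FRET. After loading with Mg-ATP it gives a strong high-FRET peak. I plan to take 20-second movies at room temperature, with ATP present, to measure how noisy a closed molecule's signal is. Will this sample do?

Yes, use the mutant as planned. Such controls fail when the protein reopens during the recording, which a closed structure or tall peak cannot rule out. Bovine MRP1, for example, reopens after roughly half a minute with or without the mutation. Your protein, however, is TmrAB in nanodiscs, where the mutant's closed half-life exceeds twenty minutes. Only about one closed molecule in a hundred should open during a 20-second movie, so you need no second trap. Select the high-FRET molecules, cut each trace at bleaching, and calculate the noise.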